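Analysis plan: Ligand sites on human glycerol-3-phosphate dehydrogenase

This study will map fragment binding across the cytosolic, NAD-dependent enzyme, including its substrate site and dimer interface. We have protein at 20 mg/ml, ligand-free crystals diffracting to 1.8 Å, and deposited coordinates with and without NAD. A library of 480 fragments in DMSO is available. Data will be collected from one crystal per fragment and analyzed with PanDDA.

The default screening form will be enzyme co-crystallized with saturating NAD. PanDDA detects departures from the average density across crystals, so it requires a background that is reproducible in each region. In our ligand-free crystals, mobile cofactor-binding loops could generate enough false events to obscure real binding, regardless of resolution. We accept losing the NAD pocket, whose ligands would probably be unselective.

1. We will compare the two forms around the cofactor site for missing residues, weak density and high B-factors. If NAD orders this region, or the comparison is inconclusive, the default stands.

2. We will add 5 mM NAD to the protein before setting drops, roughly a tenfold excess over subunits. Estimated occupancy, L/(L + Kd), should exceed 95%, with L the free NAD in the drop. A 15–30 minute incubation on ice will serve as a precaution.

3. Substrates and inhibitors will be omitted so that their sites remain available.

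4. A 24-hour mock soak in 10% DMSO will test whether NAD density and loop order persist. If occupancy drops, all soaks will include NAD. Fragment soaks will start at 100 mM under the same conditions.

5. We will run PanDDA on about 40 solvent-only crystals and several fragment soaks before committing the library. Repeated events on the same loops, especially without fragments, will be treated as heterogeneity. We will complete the ground-state model, including partly ordered termini, and change the protein state if those events remain.

6. Residual density beside convincing ligands will be examined for alternative conformations that the fragments stabilize.

We will use ligand-free crystals only if the NAD pocket becomes our target or their own pilot is clean, clustering datasets by conformation if helpful. This strategy has a narrow evidence base, so we assume no particular hit rate. Hits supported mainly by event maps will be labeled, and inhibition will be assayed separately.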